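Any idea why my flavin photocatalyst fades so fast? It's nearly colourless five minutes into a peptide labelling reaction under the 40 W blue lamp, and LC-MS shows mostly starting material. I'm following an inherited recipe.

Most likely the flavin is being photoreduced and running out of oxygen to reoxidise it. Reduced flavin is nearly colourless, and a 40 W lamp can exhaust the oxygen in a capped vial within minutes.

The quickest test is to turn off the lamp, open the faded sample and shake it with air. If the yellow returns within a minute or so, the catalyst is largely intact. For an oxidative labelling, use a shallow, well-stirred solution with plenty of air or an oxygen balloon, watching for +16 and +32 peptide products. If the recipe deliberately excludes air, keep it that way and check that any specified oxidant is present and fresh.

Look also for an unintended electron donor. EDTA, HEPES, tertiary amines, DTT and ascorbate all reduce excited flavins and compete with your peptide, and they can arrive in the peptide stock. Desalt it if in doubt, and use plain phosphate at about pH 7.

If the colour stays away, the flavin has probably been destroyed. Riboflavin and FMN readily lose their side chains to give lumichrome, which barely absorbs blue light, so look for m/z 243 in positive mode in the LC-MS you already have. Drop the lamp to about 25% or double its distance, cool with a fan and avoid alkaline pH. Riboflavin tetraacetate is more photostable, and lumiflavin is another option if it dissolves well enough.

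For the next attempt, I'd use fresh flavin stock kept in foil, phosphate buffer and the lower light setting, sampling at 2, 5, 15 and 30 minutes. Alongside it, irradiate flavin alone in phosphate and in the original buffer. Faster fading in the original implicates a buffer component, while rapid fading in both means you should change the flavin or add it in portions.

Ask whoever wrote the recipe about lamp distance, power setting and whether the cap was on, since those details often go unrecorded.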